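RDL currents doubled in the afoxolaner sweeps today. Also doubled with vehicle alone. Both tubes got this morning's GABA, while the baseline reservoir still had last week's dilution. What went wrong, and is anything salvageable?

The GABA mismatch is almost certainly responsible. Both tubes with fresh GABA doubled the current, so there is no evidence of potentiation by afoxolaner. Last week's dilution may have lost strength through microbial growth, or one of the two was made incorrectly. Low on the RDL curve, a concentration difference of about 1.5-fold can double the response.

To confirm it, apply the old solution, this morning's and an independently made dilution to one oocyte, all without vehicle. The odd one out is the faulty one. If all three agree, test the vehicle and compare flow between lines.

You can salvage the comparison between afoxolaner and vehicle, since they shared the same GABA. Where vehicle preceded drug on the same oocyte, use it as the baseline. For separate oocytes, divide the fold change in drug by that in vehicle and treat the result as preliminary. Equal doubling suggests little block under today's conditions, but afoxolaner acts slowly, so check the later sweeps for a decline. Leave these data out of any IC50 fit.

Next time, make one GABA solution that morning, split it for baseline, vehicle and drug, and match the DMSO throughout. Clean the old reservoir and its line, get three steady responses, then preapply afoxolaner for about 5 minutes and pulse until the block plateaus.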